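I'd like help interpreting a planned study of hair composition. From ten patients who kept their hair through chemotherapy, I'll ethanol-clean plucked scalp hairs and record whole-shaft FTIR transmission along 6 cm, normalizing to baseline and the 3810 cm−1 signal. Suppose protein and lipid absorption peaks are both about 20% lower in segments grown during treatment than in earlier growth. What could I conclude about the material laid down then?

Let's start with what sets absorbance: concentration multiplied by path length. Through a whole hair, the path is the shaft's thickness. Chemotherapy slows division in the hair matrix, and hairs that survive often narrow during treatment. If we draw a shaft going from 75 to 60 µm, we lose about 20% of both protein and lipid absorbance with identical material. That much thinning is quite plausible, and both signals falling together is just what it predicts.

Does our normalization rescue us? Baseline correction removes offsets, and hair has no meaningful absorption band at 3810 cm−1, so neither reliably measures the keratin in the beam. We should also distrust the strongest amide peaks, which saturate through intact shafts and can respond to light leaking around a narrower fibre.

So we couldn't conclude that the material was poorer in protein or lipid. The likeliest reading is a thinner shaft of broadly similar composition. We should measure thickness along the beam at each position, keep the aperture inside the shaft, and compare unsaturated bands per unit thickness and as lipid-to-protein ratios, or use uniformly cut sections. Only a difference surviving that correction would suggest altered material.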